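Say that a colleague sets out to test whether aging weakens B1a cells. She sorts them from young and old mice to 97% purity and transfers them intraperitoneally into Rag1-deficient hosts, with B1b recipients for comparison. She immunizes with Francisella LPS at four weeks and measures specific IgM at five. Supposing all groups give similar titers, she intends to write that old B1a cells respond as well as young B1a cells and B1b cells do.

Her conclusion assumes that the hosts still carry what she injected. B1a recipients can end up with B1b cells too, leaving the antibody's origin uncertain. Experience differs across labs, so she should check both age groups and the B1b recipients. For each mouse, she should split lavaged B1 cells by CD5 and multiply the live cell total by each subset's share of live cells. If phenotypes persist, her comparison stands. If they mix, counts alone won't identify the responders, and she should report only that the transferred preparations gave similar titers.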